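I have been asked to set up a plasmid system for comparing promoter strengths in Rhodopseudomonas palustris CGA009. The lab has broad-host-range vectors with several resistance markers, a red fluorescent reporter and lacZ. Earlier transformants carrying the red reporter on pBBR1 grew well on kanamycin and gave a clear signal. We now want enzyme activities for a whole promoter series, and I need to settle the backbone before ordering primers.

The obvious move is to keep kanamycin, swap in lacZ and trust whatever grows. But CGA009 can grow under kanamycin and give signal while most cells apparently lack the plasmid. Although pBBR1 with mRFP holds up, changing to lacZ or an RSF1010 origin can leave less than one copy per chromosome. My promoters would look misleadingly weak.

I will start with gentamicin at 300 µg/mL and check two things before cloning the series.

First, I will expose wild type to each drug under assay conditions, time the growth arrest, then plate without antibiotic and watch ten days for survivors. I want arrest to be quick and irreversible. Kanamycin's weaker killing may explain the poor maintenance, though that is unproven.

Second, I will pilot the actual lacZ construct. On mid-exponential total DNA, I will run qPCR for the marker and chromosomal dxs, with standard curves at 90–110% efficiency. Marker copies divided by dxs copies gives plasmids per chromosome. Below one, I will reconsider the marker before raising the dose, which can slow growth without helping.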